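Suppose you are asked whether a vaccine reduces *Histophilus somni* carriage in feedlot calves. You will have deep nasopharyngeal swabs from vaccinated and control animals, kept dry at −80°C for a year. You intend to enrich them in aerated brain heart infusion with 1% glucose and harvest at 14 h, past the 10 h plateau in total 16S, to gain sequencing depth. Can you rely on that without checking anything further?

Can this broth enrich *H. somni* without added CO₂ or special supplements? Yes. It does so from at least some culture-positive swabs of this kind. Is 14 h the right default? Yes again. The DNA peaks about then, and typical coverage is no less than three times what you get at 10 h.

What has not been shown is that the peak holds for your feedlot and your year of storage. That matters because your vaccine comparison depends on believing the negatives.

So take three or four known positives and one negative from the same freezer. Enrich them, pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, and measure copies per mL with an *H. somni* qPCR. Draw the positives separately, since mixing in negatives can bury the increase.

If the positives never climb above time zero, you cannot trust a negative, and fresh swabs or supplemented broth in 5% CO₂ are the next things to try. If they climb, take the peak hour and use it for both vaccinated and control calves.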